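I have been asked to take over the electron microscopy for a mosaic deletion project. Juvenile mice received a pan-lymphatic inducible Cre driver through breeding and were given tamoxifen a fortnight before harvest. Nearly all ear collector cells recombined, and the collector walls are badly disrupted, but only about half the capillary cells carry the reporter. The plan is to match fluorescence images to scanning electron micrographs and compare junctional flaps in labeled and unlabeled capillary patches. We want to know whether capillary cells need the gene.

Comparing neighbors is tempting, but where do these patches drain? Both empty into the same damaged collectors. That alone can disorder buttons within a fortnight, including those of cells with an intact gene. If both patches look equally ragged, I might report no phenotype when both are abnormal. Higher resolution will not repair that baseline.

I need three groups: labeled patches, unlabeled patches, and matching capillaries from tamoxifen-treated control littermates. I will locate them by their blind ends and pair the micrographs with VE-cadherin staining. Then I can compare button length, spacing and orientation per animal.

My first comparison will be unlabeled patches against littermates. A difference would suggest an indirect effect, although mutant neighbors could also contribute. I would then verify that unlabeled cells retain the gene, look for earlier collector damage, and test tracer drainage, since poor flow is only a proposed mechanism.

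To answer the actual question, I will request a lower tamoxifen dose that leaves collectors healthy. Defects confined to deleted capillary cells would then support a local requirement.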